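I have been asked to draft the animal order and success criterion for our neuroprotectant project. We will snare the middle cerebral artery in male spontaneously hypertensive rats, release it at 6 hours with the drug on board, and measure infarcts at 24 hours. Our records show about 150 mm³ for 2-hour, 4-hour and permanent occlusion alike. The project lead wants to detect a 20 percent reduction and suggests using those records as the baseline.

A quick answer would set the target at 120 mm³ and could discard a working drug. Our plateau only tells me that reflow has stopped helping. Later reflow can add injury, so permanent occlusion is no ceiling.

In this model I should expect about 1.5 times the permanent volume after release at 6 hours, or 225 mm³. A 20 percent benefit would leave 180 mm³, which would look like harm against our records.

Success must therefore mean beating a vehicle group also released at 6 hours. I will keep a concurrent permanent group to measure the overshoot. With an assumed SD of 45 mm³ and a difference of 45 mm³, 16 × (SD / difference)² + 1 gives 17 rats per group before exclusions, for 80 percent power at a two-sided 5 percent level.

The multiplier rests on thin evidence, other labs' results are mixed, and edema may contribute at 24 hours. Before finalizing the order, I will pilot late release against permanent occlusion, confirm reflow visually, and update both mean and SD.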